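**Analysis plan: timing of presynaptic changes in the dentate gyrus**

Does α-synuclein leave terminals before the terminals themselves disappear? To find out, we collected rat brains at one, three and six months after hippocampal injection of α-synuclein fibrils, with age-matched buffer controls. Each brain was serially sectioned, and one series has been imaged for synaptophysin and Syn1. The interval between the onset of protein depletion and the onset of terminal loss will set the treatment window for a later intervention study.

The onset of depletion will be dated with two antibodies. As aggregates accumulate, residues 91–99 may become inaccessible to Syn1, making protein seem to leave early and falsely widening the window.

For every rat, an adjoining series will be labeled for synaptophysin and a C-terminal α-synuclein epitope, with specificity checked on knockout tissue if available. Pathology will be verified by pSer129 in a separate series. Synaptophysin alone will define terminals and supply their density. After background subtraction and averaging per rat, we will express each antibody's intensity deficit at each age as 100 × (1 − seeded mean / buffer mean).

Onset will be the earliest time at which both antibodies show a deficit, and the window will close when density first falls. An earlier decline in Syn1 alone will be flagged as possible masking.

Positive fractions will not determine onset, since they depend heavily on antibody and cutoff. Because masking remains a hypothesis, we will investigate disagreements by comparing control labeling and moving each antibody's negative-control threshold equally across groups.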